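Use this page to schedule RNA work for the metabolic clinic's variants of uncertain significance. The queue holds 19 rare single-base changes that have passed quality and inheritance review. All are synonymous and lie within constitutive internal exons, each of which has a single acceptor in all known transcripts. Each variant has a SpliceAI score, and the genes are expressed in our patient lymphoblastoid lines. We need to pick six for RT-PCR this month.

We normally rank by SpliceAI, whose weakness is that branchpoint damage can score low or zero. Intronic variants shortly before an acceptor therefore need a separate branchpoint overlap search and a check for new acceptor dinucleotides. This queue is entirely exonic, so those searches do not apply and the normal ranking stands.

1. Sort by the largest delta score and note the predicted position. Synonymous changes can weaken an exon boundary or create a competing site, and the position tells you what product to expect.

2. Select six, weighing the scores with segregation and biochemical findings, because the gene must also explain the illness.

3. Amplify from the flanking exons in patient and control cells, so that both skipping and exon shortening are visible.

4. Include cultures with nonsense-mediated decay inhibited, since frameshifted transcripts can otherwise disappear.

5. Sequence abnormal products to establish their junctions, and assess them with the clinical evidence. Leave untested variants classified as uncertain, because a place low in the queue is not an assay result.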